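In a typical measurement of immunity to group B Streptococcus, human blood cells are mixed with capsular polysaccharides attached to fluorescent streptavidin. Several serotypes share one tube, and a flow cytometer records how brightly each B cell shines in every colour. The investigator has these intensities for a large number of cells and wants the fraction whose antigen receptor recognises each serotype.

A cell lights up whenever anything on its surface holds the probe. For one serotype, therefore:

Stained cells = antigen-specific cells + other cell types + dye or streptavidin binders + B cells binding through other receptors.

A dump channel removes the second term. Dual labelling and a streptavidin decoy remove the third. The fourth survives because those B cells bind the polysaccharide itself, apparently through Siglecs that recognise its terminal α2,3-linked sialic acid.

All these capsules carry that sugar, so such cells tend to bind several serotypes. Yet a specific cell can also carry Siglecs, and deleting every multi-serotype binder may delete it. The fourth term must therefore be reduced at the bench.

Pre-block with 10 µg/mL unlabelled anti-Siglec-9. Give each serotype a unique colour pair, with n fluorochromes providing n(n−1)/2 pairs. Then calculate:

Frequency = B cells positive for exactly the assigned pair ÷ all live B cells.

Report the remaining cross-reactive cells separately. Support for blocking is thin and provides no correction factor, so measure its effect on split samples.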